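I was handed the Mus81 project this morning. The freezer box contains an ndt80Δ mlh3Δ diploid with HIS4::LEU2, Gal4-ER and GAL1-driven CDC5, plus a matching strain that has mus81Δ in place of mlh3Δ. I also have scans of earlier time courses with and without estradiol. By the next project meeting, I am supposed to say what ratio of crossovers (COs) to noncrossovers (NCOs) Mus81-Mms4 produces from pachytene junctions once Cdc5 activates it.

Above all, I need to turn off break formation after the junctions have built up and before Cdc5 comes on. The arrest does not stop double-strand breaks, so young intermediates keep arriving and turning into NCOs. Activated Mus81 would probably cut some of those as well. Subtracting the no-estradiol lanes would then deduct NCOs that never formed in the induced cells, and even-handed cutting could pass for CO specificity. That explanation is an inference, but it means the old scans cannot settle this.

Could I just remove Sgs1 to lower the background? No, because the crossover-designated junctions I want would form poorly. I will cross REC104-FRB, RPL13A-FKBP12, fpr1Δ and tor1-1 into both strains.

Next comes a pilot. I will stain Zip1 to find when 80–85% of cells are fully synapsed, presumably near seven hours, and divide the culture between 1 µg/mL rapamycin and vehicle. Breaks should fade in about an hour. I need flat junction, CO and NCO curves with rapamycin, against climbing NCOs without it. Any continued rise with rapamycin means checking depletion and postponing induction.

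In the real run, I will repeat that treatment, take baseline samples at about eight hours, divide each flask between 4 µM β-estradiol and vehicle, and harvest through hour twelve. Psoralen-crosslinked XhoI digests will give me junction levels, with two-dimensional gels to confirm that they are mainly interhomolog double junctions and vanish as products emerge. XhoI plus NgoMIV digests will give products as percentages of lane signal.

My number comes from the double-drug flask alone: (CO at twelve hours − baseline CO) / (NCO at twelve hours − baseline NCO). I expect about one in mlh3Δ and clearly more in mus81Δ, where MutLγ acts, provided Cdc5 levels match. Slow, late NCOs might come from Top3.

With two replicates at one locus, I will claim only strong bias or little to none, and only for accumulated junctions.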